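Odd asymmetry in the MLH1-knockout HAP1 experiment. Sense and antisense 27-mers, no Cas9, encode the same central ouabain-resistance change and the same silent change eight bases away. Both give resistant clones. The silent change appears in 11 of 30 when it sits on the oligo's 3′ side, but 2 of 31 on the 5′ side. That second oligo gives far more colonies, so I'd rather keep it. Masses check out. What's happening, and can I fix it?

Most likely the oligo's 5′ end is being trimmed during incorporation, and three well-placed phosphorothioate linkages have a good chance of fixing it. Your silent change is at position 6. An endonuclease appears to remove the first six to eight bases or more after annealing, and any cut between the two changes discards the silent one while the central one survives selection. The 3′ arm can be trimmed too, but apparently by exonucleases before annealing.

The difference is unlikely to be chance, and MLH1 loss and correct masses argue against mismatch repair and faulty synthesis. However, switching strands also changes the mismatched base pair, so fraying of that short arm or a base-specific repair pathway could contribute. The higher colony count probably reflects a separate strand bias, which you should be able to keep.

I'd reorder the productive 27-mer with phosphorothioates at linkages 6–7, 7–8 and 8–9, counting from the 5′ end, and leave the rest as phosphodiesters. Placement matters, because a block further inward leaves cleavable bonds beside the silent change, and one at the 5′ terminus doesn't stop an internal cut. This design comes from mouse ES cells and may not carry over fully to HAP1, so compare it with the original at equal molarity. You could also include a version with 10 to 15 extra matched bases at the 5′ end, which should reduce fraying but may still be cut. Count colonies too, since phosphorothioates can cost viability.

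For a quick readout, pool the resistant colonies from each condition, ideally a hundred or more, and sequence the amplicon deeply, scoring reads with both changes. Rescue by the internal block points to cleavage there. If nothing improves, try a different silent substitution. If any silent marker will do, move it within two or three bases of the resistance change, or to the 3′ side of the productive oligo, about four bases out and made as a locked nucleic acid (LNA) to resist trimming.

Judge the designs by double-edited clones per transfection and by screening effort. At present you'd screen about 15 clones per hit with your preferred oligo and three with the other, so if you only need a few, use the 13 you already have.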